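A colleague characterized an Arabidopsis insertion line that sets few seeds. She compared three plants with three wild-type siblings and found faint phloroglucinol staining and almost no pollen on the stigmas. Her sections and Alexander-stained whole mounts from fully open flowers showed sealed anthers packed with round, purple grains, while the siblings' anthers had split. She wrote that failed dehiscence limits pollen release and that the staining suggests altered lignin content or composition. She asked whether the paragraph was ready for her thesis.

A claim of failed dehiscence is unsafe when it rests on faint staining and poor shedding alone, because pale anthers can open normally and simply contain aborted pollen. Here, however, she has seen the anthers still sealed and full of well-formed grains after those of the wild type had opened. The pollen is present and trapped, so the usual reading is right. Her statement about lignin also stays within what the stain shows. The paragraph can go into the thesis as written, with poor release attributed to failed dehiscence.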